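A parasitologist would expect an automated extraction kit to deliver DNA fit for PCR. From cat faeces, however, it can also deliver inhibitors that mask parasites. Washing the faeces with chloroform and methanol beforehand lessens the inhibition.

A biochemist digesting plasma with a protease meets interference too. Small solutes restrain cleavage even in dilute mixtures, until dialysis removes them. Both samples contain something that opposes the reaction applied to them.

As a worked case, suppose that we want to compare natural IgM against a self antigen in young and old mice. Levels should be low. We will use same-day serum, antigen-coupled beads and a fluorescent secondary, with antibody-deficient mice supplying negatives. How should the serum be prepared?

Again a delicate measurement receives a crude input, whose other constituents can drag readings down. The inhibitor here is complement, and it could make antibody-bearing mice appear negative, obscuring any age difference.

Complement can diminish signals two- to tenfold, and dilution, though useful for abundant IgG, may not rescue scarce IgM. In place of washing or dialysis, heat serum at 56°C for 30 minutes, then assay at 1:20 against identically heated negatives. Laboratories disagree about the gain, so confirm with paired unheated aliquots that separation improves before treating both age groups.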